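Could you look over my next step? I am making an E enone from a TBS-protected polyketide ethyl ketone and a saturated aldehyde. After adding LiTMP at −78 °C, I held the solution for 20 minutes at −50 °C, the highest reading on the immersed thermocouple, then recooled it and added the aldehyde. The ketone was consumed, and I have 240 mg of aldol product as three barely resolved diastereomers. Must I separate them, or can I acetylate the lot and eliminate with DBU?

Your thermocouple peaked at −50 °C, which is the detail that lets you carry them forward together. Ketones like yours can give roughly a quarter Z enone when the LiTMP enolization rises above −30 °C, and DBU cannot be trusted to correct that. Your solution stayed well below that range, and you measured it inside the flask. Several adducts are no reason in themselves to repeat the coupling or attempt a difficult separation.

Dissolve the combined material in THF at 0 °C and give it 4 equivalents of acetic anhydride and 5 of DMAP for 30 minutes. Work up with pH 7 buffer and purify the acetates. Then stir them in THF with 35 equivalents of DBU at room temperature overnight, and use the same buffer to quench.

Take your usual crude NMR spectrum before the column. You should see a dominant β-vinyl signal around δ 6.6, and an NOE from the α-methyl to the γ-protons will complete the assignment. Expect excellent E selectivity and roughly 60–65% from the ketone.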